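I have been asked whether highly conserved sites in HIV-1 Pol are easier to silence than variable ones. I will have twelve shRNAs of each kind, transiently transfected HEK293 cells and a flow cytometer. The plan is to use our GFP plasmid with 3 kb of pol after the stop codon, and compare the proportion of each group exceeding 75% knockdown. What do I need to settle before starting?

My pass rates will depend on that insert. Most Pol hairpins in this setup look weaker on a long insert than on about 500 bp, losing on average something like 15 percentage points. I could end up counting good hairpins as failures in both groups.

It is tempting to say that a shared reporter treats everyone equally. However, sites farther from GFP tend to score lower, with plenty of scatter. Nobody has established that this skews the order within one reporter, but I cannot take fairness for granted, especially if my conserved sites cluster together.

I will therefore clone 425–650 bp pieces directly behind the GFP stop codon and match each hairpin to its own piece. At 48 hours I will normalise green to an untargeted red reporter and to empty vector, checking that red stays near control. That arithmetic alone would not have fixed the long insert.

Most readings should rise, though some hairpins will simply be weak. I will compare the groups on the short reporters, then take the leading hairpins from each to the native transcript.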